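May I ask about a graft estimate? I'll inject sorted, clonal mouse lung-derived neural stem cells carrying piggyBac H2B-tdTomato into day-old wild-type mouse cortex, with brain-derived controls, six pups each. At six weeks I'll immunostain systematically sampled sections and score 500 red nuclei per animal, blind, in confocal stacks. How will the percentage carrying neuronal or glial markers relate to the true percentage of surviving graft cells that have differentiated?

Let's follow a cell through the experiment. It is dissociated, sorted, held in suspension and pushed through a needle, and it may well die in the first few days. Since our denominator is survivors, those losses don't bias the answer. A survivor then has six weeks in developing cortex, ample time to differentiate.

Could it fuse with a host neuron or glial cell and pass on its label? That can happen, but fusion is generally rare in this setting. To shift our estimate by five percentage points, we would need at least 25 misleading hybrids among 500 nuclei, whereas a handful is more plausible. We can note binucleate cells in the stacks, but fusion is unlikely to drive the result.

Could it switch off the reporter as it differentiates? That would selectively remove differentiated cells from our count. However, we start with a sorted, expressing clone, piggyBac integrations with a suitable constitutive promoter usually remain active, and H2B-bound label persists well once division stops. If the true figure were 70%, losing a tenth of the differentiated cells would still give about 68%. Silencing would have to be extensive and selective to matter.

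At fixation, our cell sits among host processes, so we could assign it a neighbour's marker or miss its own. Confocal stacks largely deal with this, provided we require nuclear colocalisation or a clearly stained cell body. We should use markers such as NeuN, S100β and CC1, since GFAP or Olig2 alone can also label progenitors.

We should therefore expect the scored percentage to approximate the true differentiated percentage among survivors, for both lung-derived and brain-derived grafts, provided the panel covers the main lineages. Counting error is roughly four percentage points either way per animal at 95% confidence. The figure describes the surviving graft and its progeny, rather than the fraction of injected cells that differentiated.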